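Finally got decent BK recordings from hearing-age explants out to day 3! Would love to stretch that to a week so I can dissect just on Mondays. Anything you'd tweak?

Nice work! The main thing I'd tweak is calcium. Apical gerbil inner hair cells can last a week, but in ordinary medium they lose BK by about day 5 while still looking healthy. Millimolar calcium closes most resting transducer channels, removing a depolarisation that keeps them mature. Other species are less certain, and adult mouse explants survive poorly, so try for day 5 first and keep a second dissection day for now.

Keep your current method as the control, and try these in order:

1. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking it for your medium. This preserves more BK, though Monday's and Friday's cells may still differ. Using 40 mM potassium instead also delays the loss, but less well.

2. Prevent evaporation. Put the dishes inside a larger lidded dish with an open reservoir of sterile water, and check that spent medium stays within about 10 to 15 mOsm/kg of fresh.

3. Feed gently. Replace half the medium every one or two days with warmed, CO2-equilibrated medium, keeping the tissue shallowly covered so oxygen can reach it.

4. Leave out streptomycin and gentamicin if you use them, since aminoglycosides block transduction and damage hair cells. Ampicillin at about 10 µg/ml is a common substitute.

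5. Favour apical turns, which usually survive best, and give each piece its own dish so that recording one doesn't disturb the rest.

6. Test one medium change at a time, using the opposite ear as the control. After calcium, I'd try N2 or B27 if you don't already use them, though a benefit for BK is uncertain.

Before pooling days, record on days 0, 3, 5 and 7 from at least three preparations. Measure the fast outward current 0.7 to 1 ms into a step from -84 to about -25 mV, alongside capacitance, leak and series resistance, and confirm it in a few cells with 100 nM iberiotoxin. If BK falls while the cells stay tight and keep their slower potassium current, they are probably regressing, so recheck free calcium. If everything deteriorates together, keep working on the conditions.

Should BK fade, you could still dissect only on Mondays by patching through Thursday and saving Friday for analysis. Just spread your experimental groups evenly across culture days so that time in the dish can't masquerade as an effect.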